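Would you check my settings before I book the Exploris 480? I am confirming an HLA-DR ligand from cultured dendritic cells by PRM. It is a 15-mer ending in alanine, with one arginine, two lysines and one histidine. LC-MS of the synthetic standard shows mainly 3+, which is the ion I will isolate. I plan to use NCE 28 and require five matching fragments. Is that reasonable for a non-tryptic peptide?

Yes, go ahead at 28. A much lower energy is mainly worth expecting when a precursor has more charges than arginines, lysines and histidines combined. A proton then lacks a basic side chain to hold it, and short peptides can fragment best in the mid-teens. Your peptide has four basic residues and you are isolating three charges, so the ordinary starting range of 26 to 30 applies. Ending in alanine is not in itself a reason to go lower.

Run the standard on the gradient you will use for the samples, and record its retention time and spectrum at NCE 28. Choose at least five clean fragments of three or more residues, leaving out precursor-derived ions. Run a blank to exclude carryover, then acquire the eluate with identical settings. Confirm the ligand by coelution of those fragments and agreement with the standard's retention time and relative intensities.

If sensitivity turns out to be limiting, an energy sweep can still help some ions like yours, but your plan is a sound place to begin.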